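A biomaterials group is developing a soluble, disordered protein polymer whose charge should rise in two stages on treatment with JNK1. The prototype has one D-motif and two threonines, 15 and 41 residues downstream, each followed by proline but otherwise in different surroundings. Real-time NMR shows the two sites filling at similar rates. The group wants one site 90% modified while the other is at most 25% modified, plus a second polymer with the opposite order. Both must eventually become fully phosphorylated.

Both acceptors are threonines, and both lie about 13 to 43 residues downstream of the motif, where spacing has little influence on JNK1.

Question 1. Why does the nearer site have no clear lead, and what should change?

Although tethering raises effective concentration, rates in this range depend mainly on the acceptor and its flanks. Make the early site serine and the late site threonine, keeping each proline. Match the flanks, because they can outweigh the serine advantage. For the second polymer, exchange only the two acceptors. Keep both sites downstream, since an upstream site is strongly suppressed and may never finish.

Question 2. How should the group decide whether the separation is sufficient?

Assign the NMR peaks with single alanine mutants, record time courses and fit each occupancy to p(t) = 1 − exp(−kt). Confirm that both sites approach completion. Calculate r = k_fast/k_slow separately for each polymer, because the serine advantage is not fixed. At 90% early occupancy, late occupancy is 1 − 0.1^(1/r). Keeping this to 25% requires r of about 8 or more. Allow about 3/k_slow for the late site to reach 95%.

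Check independence by looking for lags and for changed rates in the alanine mutants. If neither appears, the order is statistical, with r/(1 + r) of chains modified at the fast site first. At r = 8, about one chain in nine still starts at the other site.

Question 3. What if the order fails to reverse, and how certain is the design?

Suspect residual flank bias. Equalise more of the surrounding sequence, or exchange the acceptors together with their flanks. Support comes mainly from one scaffold with few replicates, and other labs' results are mixed. The group should test reversal directly and, if it fails, separately swap segments, move the motif and exchange acceptors to find what controls their polymer.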